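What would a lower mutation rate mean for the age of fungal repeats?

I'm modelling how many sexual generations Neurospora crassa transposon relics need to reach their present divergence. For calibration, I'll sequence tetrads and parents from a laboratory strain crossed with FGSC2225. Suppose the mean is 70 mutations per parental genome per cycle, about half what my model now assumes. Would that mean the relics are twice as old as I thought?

Doubling the ages would mistake an average over two very different parents for a generally slower clock. FGSC2225's native repeats undergo very little repeat-induced point mutation (RIP), even opposite a proficient strain. Its genome gains about five mutations per cycle, while proficient genomes average around 135. A mean of 70 is just what that pairing predicts. Because your inferred time varies inversely with the rate, using it would roughly double the ages of repeats evolving in proficient lineages.

Sort the mutations by parental haplotype before calibrating. In each parent's well-covered repeats, look for runs of C-to-T or G-to-A changes. Finding them in the progeny as a whole only shows that at least one parent is active. Keep any parent with clear activity, even if its total is the smaller, and set aside one with almost none over many asci.

Then divide the proficient parent's own mutations by the number of asci, without a further factor of two. Calibrate your proficient lineages on that parent's data, and report FGSC2225 as a separate low-RIP case.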